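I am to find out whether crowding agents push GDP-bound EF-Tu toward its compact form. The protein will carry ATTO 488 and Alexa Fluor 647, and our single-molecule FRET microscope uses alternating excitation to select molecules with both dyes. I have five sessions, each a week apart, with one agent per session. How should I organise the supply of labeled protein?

Incomplete labeling is the obvious worry, but molecules lacking a dye will be sorted out by the excitation scheme.

What bothers me is the gap between sessions, which invites me to make one batch and freeze it. Some biological structures tolerate cold badly, and the sample can go on giving a signal after they have changed. Crude yeast membranes lose proton pump activity in frozen storage, despite glycerol, while other enzymes keep the assay looking alive.

My equivalent would be a bright sample with altered populations. I couldn't deduce the direction from yeast, but it is known for this labeled protein. Thawing can produce a population at efficiency 0.9–1, unpredictably and for unknown reasons, even after flash-freezing in 25% glycerol. That overlaps the compact peak near 0.8, so I could credit a bad tube's signal to that week's crowding agent.

I will therefore label a small batch shortly before each session, ideally from recently purified protein, and keep it dark on ice. I will record never-frozen GDP references without crowder, after two hours at 37 °C with 10 mM nucleotide, and open every session with that control. Leftovers can be frozen as backups, but each must pass separately. If its fraction above 0.9 rises by more than my fresh replicates vary, I will label again.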